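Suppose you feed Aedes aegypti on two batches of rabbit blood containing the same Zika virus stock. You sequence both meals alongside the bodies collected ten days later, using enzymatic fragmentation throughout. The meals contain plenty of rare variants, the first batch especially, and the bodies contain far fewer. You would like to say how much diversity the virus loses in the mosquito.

Before you subtract, question those meals. Blood may oxidize guanine, creating false G>U calls in particular batches, and gentle fragmentation cannot undo that. Compare all twelve substitution types across meals and bodies at matched depth, keeping G>U separate from C>A. For each, divide the changed bases by total depth at sites with the original consensus base. Is rare, scattered G>U elevated only in meals? Then use an unaffected meal or the stock as your baseline. The evidence here is limited, so if your spectra match, leave the data alone.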